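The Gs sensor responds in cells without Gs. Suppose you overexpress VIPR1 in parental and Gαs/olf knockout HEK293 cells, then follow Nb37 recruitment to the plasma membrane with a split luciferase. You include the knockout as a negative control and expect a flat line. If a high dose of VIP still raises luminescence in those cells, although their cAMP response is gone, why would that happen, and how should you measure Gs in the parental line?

A hasty report would say that the knockout retains Gs, or would dismiss the control and count the entire parental response as Gs. The first misassigns the signal, and the second overstates Gs activity.

VIPR1 also couples to Gq/11. In this assay, Nb37 reports a second signal that depends on Gq/11 activation and can persist without Gs or a cAMP response. That dependence is known, but the mechanism is not. The sensor might bind Gαq/11 directly, or changes in calcium or lipids might alter the readout. Switching to KB1691 is no cure, as it also shows the effect with VIPR1 at the plasma membrane.

1. Plate both lines, and expose each to either the Gq/11 inhibitor YM-254890 at 1 µM or 0.1% DMSO for 30 minutes at 37 °C. Carry these treatments through the measurement.
2. Make sure that the inhibitor blocks an established Gq/11 response.
3. Record 5 minutes of baseline, add VIP or vehicle, and continue for 30 minutes, reading every 30 seconds.
4. Divide by each well's baseline and remove the matching vehicle response. Examine all time points, since the second signal can come and go quickly.
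5. Look at the knockout first. A response that is present in DMSO and lost with inhibitor requires Gq/11 and is independent of Gs. If it persists, recheck the inhibitor and the line before assigning it.
6. Compare the parental pair. Their difference approximates the Gq/11 component, although the components are not known to be additive. The inhibitor also eliminates any real influence of Gq/11 on Gs.

Repeat the pairing whenever you change receptor, sensor or compartment, because the contribution varies. For this experiment, report both parental traces and use the one with YM-254890 as the Gs estimate.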